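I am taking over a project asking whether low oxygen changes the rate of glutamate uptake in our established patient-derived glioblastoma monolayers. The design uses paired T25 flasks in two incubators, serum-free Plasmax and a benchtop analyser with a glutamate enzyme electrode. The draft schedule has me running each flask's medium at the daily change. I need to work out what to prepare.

The electrode can only tell me what remains, and there is only about 100 µM to begin with. This type of culture consumes that within roughly 3 hours. If both flasks empty, I'll have measured my own feed twice and could wrongly conclude that oxygen makes no difference. Each would probably also spend around 21 hours a day close to zero.

Other labs don't all find the same clearance, so I need a trial run at each oxygen level, with our normal seeding, volume and feeds. I'll take readings at 0, 1, 3 and 24 hours, with an identically coated cell-free flask in each incubator. I must look up the analyser's detection limit, too.

Steady loss with lots remaining would let the draft stand. A plateau or later exhaustion would mean more readings.

For a quick disappearance, early sampling is what has served in practice, though it lacks a direct comparison with endpoints. I'll draw small aliquots every 20 minutes, sooner if necessary, and fit the first linear section well above that limit. Then I'll subtract cell-free loss, multiply by volume, divide by protein and compare oxygen levels on those rates.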